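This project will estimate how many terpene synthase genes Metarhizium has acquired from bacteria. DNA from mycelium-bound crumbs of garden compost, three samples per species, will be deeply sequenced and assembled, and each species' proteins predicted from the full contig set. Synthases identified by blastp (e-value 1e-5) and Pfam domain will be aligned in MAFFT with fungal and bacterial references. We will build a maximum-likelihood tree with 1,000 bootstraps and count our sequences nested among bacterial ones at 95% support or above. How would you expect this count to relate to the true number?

On its face, the count should approximate the number of transferred genes. A fungal synthase nested among bacterial sequences with strong support is the expected signature of horizontal transfer, and the 95% threshold might even make the estimate conservative, since short or divergent proteins often resolve poorly.

That reading requires every sequence counted to come from Metarhizium. Could some simply belong to bacteria in the sample? With DNA from a pure culture this might be an occasional nuisance, but here the starting material is compost. Crumbs bound by mycelium still carry a dense bacterial community, including Streptomyces and other actinomycetes that are rich in terpene synthases. Nearly all Streptomyces, for example, carry a geosmin synthase. Deep sequencing will assemble many such genes, and because proteins are predicted from the full contig set, they will be labelled as Metarhizium proteins.

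None of the later steps removes them. They are real terpene synthases, so they pass the blastp and Pfam searches, and they are bacterial, so they nest among bacterial references with excellent support. Bootstrapping measures support for a grouping and cannot identify the genome that supplied a sequence. Nor will three samples settle it, because the same common bacteria can occur in all three.

To estimate transfers, sequence pure cultures isolated from the crumbs, or at least bin the contigs and retain only those assigned to Metarhizium. Each candidate should be linked to unambiguous fungal flanking genes by reads spanning the junctions, with coverage matching the rest of the fungal genome. Orthologues shared between species should also be grouped so that one acquisition is not counted repeatedly.

As designed, the count will very probably overestimate the true number, potentially by a large factor. It could be substantial even if Metarhizium had acquired no bacterial synthases at all.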